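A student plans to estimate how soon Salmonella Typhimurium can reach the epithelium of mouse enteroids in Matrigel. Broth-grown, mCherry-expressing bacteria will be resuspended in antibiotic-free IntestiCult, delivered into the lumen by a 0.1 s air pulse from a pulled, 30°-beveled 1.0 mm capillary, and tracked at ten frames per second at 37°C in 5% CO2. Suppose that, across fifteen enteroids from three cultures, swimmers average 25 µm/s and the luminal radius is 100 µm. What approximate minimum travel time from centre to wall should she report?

The shortest route from the centre of a roughly spherical lumen to its wall is one radius, here 100 µm. A bacterium swimming straight along it at the measured average speed takes 100 µm divided by 25 µm/s, which is 4 s.

The imaging is adequate for that estimate. At ten frames per second, a swimmer moves about 2.5 µm between frames, roughly one body length, and a direct crossing spans about forty frames. The speed is also typical of motile Salmonella at 37°C. Because it was measured inside the enteroids, it already includes any slowing of those swimmers by the luminal contents.

One might wonder whether the injection pulse pushes the bacteria along and inflates their apparent speed. For that to matter, the flow would have to persist through the tracking. At this scale viscosity damps motion very quickly: the decay time is roughly the radius squared divided by the kinematic viscosity, or about 0.01 s for a watery fluid. Flow therefore stops almost as soon as delivery does, and sustained movement over the following seconds reflects swimming. Diffusion adds little, carrying a cell only a few micrometres in that time.

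Real bacteria tumble and follow curved paths, so many will take longer to arrive, while an unusually fast individual could arrive somewhat sooner. Neither undermines an approximate minimum defined as a direct path at the average swimming speed.

She should report a minimum centre-to-wall travel time of about 4 seconds.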